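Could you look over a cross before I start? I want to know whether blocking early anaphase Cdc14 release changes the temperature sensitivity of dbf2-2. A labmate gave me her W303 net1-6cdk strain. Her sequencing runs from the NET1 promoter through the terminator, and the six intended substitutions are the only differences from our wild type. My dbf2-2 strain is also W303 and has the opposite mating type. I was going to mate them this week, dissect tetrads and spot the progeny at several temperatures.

Go ahead with the strain you have. An inherited allele needs rebuilding when it carries something besides the substitutions, such as an epitope tag. That can reverse an interaction: net1-6cdk with a C-terminal TEV-9Myc tag reportedly worsens mitotic exit mutants that the untagged allele suppresses, although the evidence is limited. Your labmate's sequence shows only the intended changes and a native stop codon, so rebuilding would give you the same allele again.

1. Mate the strains, sporulate the diploid and dissect tetrads. Germinate the spores at 23°C so that temperature-sensitive progeny survive.
2. Follow net1-6cdk by PCR or sequencing, since it has no marker. Confirm dbf2-2 by sequencing too, because a suppressed double mutant could pass for DBF2 on a warm plate.
3. Keep several independent double mutants, along with wild-type and both kinds of single-mutant siblings. Check that the dbf2-2 singles are still temperature-sensitive.
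4. Adjust the cultures to equal density and spot tenfold dilutions, with every genotype on each plate. Use temperatures both below and above the growth limit of dbf2-2. Enhancement shows where the single mutant still grows, and suppression shows where it fails.
5. Include spo12Δ dbf2-2, if available, to show that your plates can detect enhancement. It cannot stand in for the phosphosite mutant, because Spo12 may have other functions.
6. Confirm that Cdc14 remains nucleolar in net1-6cdk cells as spindles begin elongating. If you want to discuss exit timing, follow synchronized cells as well, since colony growth does not measure it.

If the independent doubles consistently differ from their dbf2-2 siblings, attribute the difference to the substitutions. Suppression is the expected direction. It would not prove that early Cdc14 release inhibits exit, because the substitutions may have other effects.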